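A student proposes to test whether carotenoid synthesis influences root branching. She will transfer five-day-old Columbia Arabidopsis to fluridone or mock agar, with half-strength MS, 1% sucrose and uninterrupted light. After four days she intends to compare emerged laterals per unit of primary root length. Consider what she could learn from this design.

**Which detail would catch a root biologist's eye?**

The seedlings already have roots when treatment starts. Each final root will therefore include tissue formed before and during exposure. With fluridone, the number of emerged laterals can go up on the earlier tissue and down on the later tissue.

**If density rises while elongation slows, can she check the result with total counts or with new growth alone?**

Neither check is sufficient. In a total, the gain and the loss can offset each other, making a real response look like a mere consequence of short roots. New growth alone excludes the very region where the gain occurs.

**What should she do, and what may she conclude?**

She should mark all root tips at transfer. On day four she should count laterals and measure length on each side of the mark, then compare corresponding zones between treatments. A deficit below the mark may partly reflect reduced growth. If the count above it exceeds mock, she should conclude that more laterals have emerged there, leaving open whether more were initiated.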